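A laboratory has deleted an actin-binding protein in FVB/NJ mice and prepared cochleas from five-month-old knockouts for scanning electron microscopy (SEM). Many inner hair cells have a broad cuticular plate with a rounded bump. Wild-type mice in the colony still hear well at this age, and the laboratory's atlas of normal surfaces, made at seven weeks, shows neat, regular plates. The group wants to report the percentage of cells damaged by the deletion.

Prepare five-month-old wild-type FVB/NJ cochleas, image the same cochlear positions, and define damage against them. Normal plates in this strain can enlarge and develop a small knob by about four months despite good hearing. The seven-week atlas could therefore turn ordinary aging into a knockout phenotype.

Record apical area and knob presence separately at one viewing angle, and revise any criterion that flags many controls. Because normal and swollen plates can look alike from above, examine doubtful bulges in radial sections by transmission electron microscopy. A normal plate is dense and homogeneous throughout. A pathological one may be interrupted or pushed to the cell border, with the apex protruding into the scala media. Confocal images showing microtubules in central gaps in the actin and spectrin support remodeling, provided that your five-month controls lack such gaps.

Report affected cells divided by cells examined, separately for plates and bundles. The age change is known from only one colony, so confirm it in yours, and do not extend it to other strains or outer hair cells.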